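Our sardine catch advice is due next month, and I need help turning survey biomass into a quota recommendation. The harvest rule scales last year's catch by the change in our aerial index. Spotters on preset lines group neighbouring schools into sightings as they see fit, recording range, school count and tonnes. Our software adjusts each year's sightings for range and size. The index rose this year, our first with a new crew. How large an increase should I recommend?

Schools and tonnes add up to the same totals however spotters bundle them. Sighting counts do not: finer bundling nearby and coarser bundling far out resembles fading detection, which your software converts into extra sardines. A new crew's habits could therefore raise your index.

Before recommending anything, graph both totals across equal range bands for every year. Where they remain flat, allowing for sampling noise, rebuild the series as tonnes inside that strip divided by its area. Otherwise, tighten the strip or model detection of single schools. Calibrate the crews, then apply your rule to the revised relative index.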